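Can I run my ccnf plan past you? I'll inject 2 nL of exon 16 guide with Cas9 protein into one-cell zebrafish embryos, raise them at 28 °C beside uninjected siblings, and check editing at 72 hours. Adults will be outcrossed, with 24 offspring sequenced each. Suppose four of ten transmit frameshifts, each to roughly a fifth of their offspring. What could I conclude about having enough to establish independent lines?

The figure I notice is a fifth, well short of the half you'd get from a heterozygote. That's normal for injected founders, whose germlines are mosaic. It means about five frameshift carriers among each positive founder's 24 offspring, or roughly 19 across the four families.

Could toxicity from the Cas9 protein have skewed which fish survived? Protein delivery is routine and generally well tolerated, and your uninjected siblings will reveal any large excess of deaths. Even if heavily edited embryos were lost, that would affect your estimate of editing efficiency. It couldn't undo transmission that you've sequenced in the survivors' offspring, so it doesn't change this decision.

So yes, you'd have enough. Four transmitting founders give you four independent origins, and two or three lines are usually plenty. I'd choose different frameshift alleles from separate founders, ideally ones that are easy to genotype. A single founder can transmit several alleles, so define each line by its exact sequence.

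I'd raise about 40 to 50 F1 fish per chosen founder, which should give roughly eight to ten carriers, split among whatever alleles that founder transmits. Fin-clip and sequence them, then outcross a chosen heterozygote to found each line and dilute unlinked off-target changes. Incrossing carriers of the same allele should then give a quarter homozygotes at fertilisation. I see no need for another round of injections.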